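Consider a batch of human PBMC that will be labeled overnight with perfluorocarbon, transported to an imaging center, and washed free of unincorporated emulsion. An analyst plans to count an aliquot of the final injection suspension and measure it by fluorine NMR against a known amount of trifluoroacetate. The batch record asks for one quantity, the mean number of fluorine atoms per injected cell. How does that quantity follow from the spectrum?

Divide the fluorine in the counted aliquot by the number of cells it contains, just as planned.

In a fully relaxed spectrum with both peaks uniformly excited, area is proportional to the number of fluorine nuclei. Trifluoroacetate has three per molecule, so n moles supply 3nA atoms, where A is Avogadro's number. If R is the area for all the label's fluorines divided by the reference area, the aliquot holds 3nAR atoms of label fluorine. With C cells, the mean is 3nAR/C.

Composition would matter if the analyst had to assign signal to monocytes or state their dose. Overnight perfluorocarbon labeling with transport can reduce the measured CD11b+CD14+ fraction of human PBMC by about an order of magnitude, so those tasks call for a separate monocyte count.

Here the aliquot comes from the very suspension being injected. Any change in the mixture has already occurred and is included in both R and C. The analyst should mix well, count and lyse the aliquot, acquire the spectrum, and record 3nAR/C.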